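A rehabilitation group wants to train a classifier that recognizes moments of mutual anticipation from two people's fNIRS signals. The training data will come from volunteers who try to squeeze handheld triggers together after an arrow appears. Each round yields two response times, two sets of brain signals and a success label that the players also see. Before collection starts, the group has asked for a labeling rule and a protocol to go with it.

Each response time (RT) consists of a basic reaction delay plus any deliberate wait. Suppose neither player waits, and their times are independent and roughly normal, with mean m and standard deviation s. Their difference then centers on zero with standard deviation 1.41s, while the conventional margin, (RT1 + RT2)/8, is about m/4. Taking m = 320 ms and s = 45 ms gives a spread of 64 ms against a margin of 80 ms. Nearly 80% of rounds would be labeled successes, and the classifier would be learning from rounds containing no anticipation.

It follows that the margin must contract at short times, smoothly enough that players notice no boundary.

1. Time responses in seconds from arrow onset. Define A = (exp(RT) − 1)/2.5 for RT < 1.6 and A = RT otherwise. The curve reaches about 1.58 at the join.
2. Label a success when |RT1 − RT2| < (A1 + A2)/8. Shrinking both sides would defeat the purpose, so the difference uses actual times. The margin above drops to about 38 ms, leaving racers somewhat under half their rounds.
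3. Make waiting practical with 5 s of planning and a 6 s deadline, and penalize early or missed squeezes.
4. Ask volunteers to squeeze together and consider their timing before every round. Explain that going fast increases the difficulty, but conceal the function and its breakpoint.

The algebra cannot guarantee how people will behave. Evidence is sparse, labs disagree, and no gain in coherence has been established. Pilot both deliberate racing and attempted coordination, and lower the fast part of the curve, keeping it nearly continuous, if racing succeeds equally often.

Since long waits still produce broad margins, review RT distributions and raw gaps with the labels, run by run as performance changes. Rescore players from different sessions as artificial pairs, whom true partners should outperform. Subtract their coherence to reduce shared task effects, and choose the band from the all-condition average spectrum, because longer rounds shift the task frequency. Any exact replication arm should instead use the conventional margin and document how often players raced.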